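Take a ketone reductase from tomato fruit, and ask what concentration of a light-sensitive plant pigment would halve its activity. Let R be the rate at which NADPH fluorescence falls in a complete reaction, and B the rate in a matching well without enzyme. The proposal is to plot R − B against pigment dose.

Write R = kv + D, with v the enzymatic rate, k the fluorescence per unit NADPH, and D the background drift. Then R − B = kv + (D − B). Whenever B exceeds D by more than kv, the result is negative, and recalibrating k cannot change its sign.

Blanks do outrun some reactions for the enzyme AKR1C3 with etiocholanolone and indomethacin, though that proves nothing about tomato. Therefore measure R and B in replicate at zero, middle and top pigment doses. If B or its scatter swamps the uninhibited rate, obtain v by measuring product.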